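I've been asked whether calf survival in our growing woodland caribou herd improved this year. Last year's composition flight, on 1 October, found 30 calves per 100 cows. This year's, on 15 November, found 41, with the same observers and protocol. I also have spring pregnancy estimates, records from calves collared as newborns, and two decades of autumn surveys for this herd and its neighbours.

Most people would subtract 30 from 41 and add that the real gain must be larger, because calves had 45 extra days to die. That assumes we find the same mix of cows all autumn. Observed ratios can actually rise as the season passes, possibly because mothers rejoin conspicuous groups later than other cows. Keeping our observers wouldn't prevent that.

First, I'll fit ratio = intercept + b × day of year + c × year to the old surveys, with a random intercept for herd, separately for growth and decline. If flights have crept steadily later over the years, I may be unable to separate date from year, so I'll plot that.

Next, taking 1 October as my reference, provided the history covers it, I'll use the growth slope to calculate 41 − 45b. A slope of only about 0.25 per day erases the gain. Growing herds can add around ten calves per 100 cows a month, which would be enough. That figure rests on observations from one region, so I'd use it only as a scenario if my fit fails.

Then I'll repeat the calculation at both confidence limits of b, significant or not, and include each flight's sampling error. If the difference could be zero, my answer is that a change in survival is not established.

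For survival itself, I'll divide each adjusted ratio, expressed per cow, by that spring's proportion of pregnant cows. This assumes that few cows died, and it runs low if we missed barren cows in spring.

Finally, I'll estimate collared calves' survival to 1 October. Catching mainly early calves overstates survival, so I'll fit a Cox model with collaring date as a proxy for birth date, then average its predictions over the herd's birth-date distribution. I expect only partial agreement, and the collars may still read higher.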